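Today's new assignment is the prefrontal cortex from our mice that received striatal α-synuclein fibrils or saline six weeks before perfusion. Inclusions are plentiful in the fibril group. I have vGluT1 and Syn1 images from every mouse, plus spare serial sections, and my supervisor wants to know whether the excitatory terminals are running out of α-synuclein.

The obvious move is to count Syn1-negative terminals. But aggregation may hide Syn1's epitope, residues 91–99, and that count could make mostly dimmer terminals seem mostly empty.

I'll stain neighbouring sections from each mouse with vGluT1 and an antibody to residues 130–140. Using per-mouse, background-subtracted terminal intensities, I'll compute 100 × (1 − fibril mean / saline mean) separately for both antibodies and put those estimates ahead of any counts. A shared decline argues for real loss. Anything only Syn1 shows might be masking, though this comparison cannot prove it.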